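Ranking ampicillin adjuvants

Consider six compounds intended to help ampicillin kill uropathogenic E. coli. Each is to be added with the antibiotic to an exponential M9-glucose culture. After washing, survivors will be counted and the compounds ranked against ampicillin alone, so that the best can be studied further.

Colony counts can confuse killing with failed recovery. In at least one such strain, LB agar underestimates survivors about 50-fold, and an additive can erase that gap, so plates could scramble the ranking.

Use most probable number counting throughout. Dilute washed cells serially, 50 µL into 450 µL of drug-free treatment medium, in triplicate. Incubate for several hours plus roughly 28 doublings, limiting evaporation, then convert turbid wells to counts with a standard table. Since error is about fivefold, treat close results as ties and advance compounds that lower survival well beyond that margin.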